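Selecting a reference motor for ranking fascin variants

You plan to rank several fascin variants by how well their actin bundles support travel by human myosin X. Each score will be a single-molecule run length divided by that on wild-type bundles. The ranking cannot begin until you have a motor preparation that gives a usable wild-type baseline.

Try full-length myosin X before spending weeks on a forced dimer. Its autoinhibition and weak coiled-coil suggest empty movies, but it travels about 2 µm per run on ordinary fascin bundles with no cargo added.

Use N-terminally mWasabi-tagged protein co-expressed with calmodulin. Dilute it from around 10 µM to 7 nM as you are about to load, including 0.5 µM calmodulin and 1 mM ATP. Image by TIRF in 50 mM KCl, pH 7.0, at 30 °C. Establish the wild-type baseline this way, then repeat the same handling for every variant.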